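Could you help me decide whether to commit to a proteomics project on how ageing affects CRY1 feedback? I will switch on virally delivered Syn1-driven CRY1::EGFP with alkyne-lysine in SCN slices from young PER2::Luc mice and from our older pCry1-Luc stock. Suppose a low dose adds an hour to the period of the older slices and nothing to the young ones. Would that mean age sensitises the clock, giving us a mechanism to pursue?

Each period shift comes from a particular mouse line as well as a particular age, and your groups differ in both. Even without an age difference, 1 mM alkyne-lysine lengthens pCry1-Luc SCN by about an hour while PER2::Luc behaves like vehicle. Your result would therefore not establish an ageing effect.

Keep that low dose and run age-matched slices of both lines together, with vehicle controls and one virus batch, reading EGFP at a fixed time after induction. Then compare ages within one line, and fund the proteomics only if an age difference remains at comparable CRY1 levels.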